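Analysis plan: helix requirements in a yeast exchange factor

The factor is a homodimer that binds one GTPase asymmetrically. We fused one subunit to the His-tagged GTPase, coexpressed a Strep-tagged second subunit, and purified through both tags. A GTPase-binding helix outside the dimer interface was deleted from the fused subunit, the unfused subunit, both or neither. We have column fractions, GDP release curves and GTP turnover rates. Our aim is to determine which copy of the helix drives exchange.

We will interpret rates only after establishing which complexes stay intact, since two tags prove composition only at capture. GTPase contacts may hold the assembly together. Deleting the fused subunit's helix could therefore release the other subunit, which would form wild-type homodimers that might conceal the defect.

1. Run second-column fractions on a gel. Excess unfused subunit in late fractions warns of homodimers. Pool only early, stoichiometric fractions, gel-filter cold and reassay promptly.
2. Examine all four constructs by size exclusion with multiangle light scattering, in assay buffer at assay temperature. Require one species of the expected mass, without free dimer or double-sized assemblies. This is the deciding test, and each mutant must pass it separately.
3. Compare binding, release and turnover with GTPase alone and unfused mixtures. Flag disagreement between assays or resemblance to the unfused wild-type mixture.
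4. For intact constructs, calculate retained helix-dependent activity from rates as (mutant − double deletion)/(wild type − double deletion).

A value near one will indicate dispensability only in an intact complex. Rates from unstable preparations, whether high or low, will be reported as properties of mixtures.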